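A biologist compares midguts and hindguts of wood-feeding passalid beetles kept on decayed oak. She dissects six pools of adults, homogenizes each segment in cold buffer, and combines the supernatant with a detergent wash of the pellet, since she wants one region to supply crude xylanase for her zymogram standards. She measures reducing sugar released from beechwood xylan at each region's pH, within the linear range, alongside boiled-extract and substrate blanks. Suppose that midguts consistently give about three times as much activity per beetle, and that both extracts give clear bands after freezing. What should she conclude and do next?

Activity recovered per beetle is the right measure for choosing an enzyme source, and a consistent threefold difference across six pools is substantial. The midgut may win partly because it is larger, but that would not make it a worse supply.

The oak in the gut brings reducing sugars of its own, and beechwood xylan carries reducing ends, but the boiled-extract and substrate blanks account for these. Continued digestion of oak material in the live extract could add a little signal, though clarification removes most of that substrate. Wood particles also bind enzymes, and hindgut microbes may retain xylanase on their surfaces, so a supernatant alone could understate the hindgut. The detergent wash addresses this at least in part, and anything still bound would be unavailable for a soluble standard anyway.

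Detergent might also inhibit some enzymes more than others, while the different assay pH values influence the rates. Either could shift the exact ratio, but the activity was measured in the preparation she intends to use, under conditions appropriate to each region. Midgut proteases pose a more relevant risk, since they could degrade xylanase during handling and storage. Clear bands after freezing argue against serious damage, and also show that the detergent and coextracted wood compounds do not prevent a readable zymogram.

The comparison cannot establish where most xylan is digested in the living beetle, or whether the enzymes come from the insect, its symbionts or fungi in the decayed oak. Her standards do not depend on resolving either question.

She can conclude with reasonable confidence that midguts yield about three times as much recoverable xylanase activity per beetle under her conditions. She should go ahead with midguts, prepare the extract by the same method, and freeze it for her zymogram standards.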